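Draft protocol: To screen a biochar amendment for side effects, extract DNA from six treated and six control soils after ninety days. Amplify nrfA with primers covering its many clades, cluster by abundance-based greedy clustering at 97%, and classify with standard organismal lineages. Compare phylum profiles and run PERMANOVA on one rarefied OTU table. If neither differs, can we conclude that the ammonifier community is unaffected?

Comments: Both comparisons use bins that may hold quite different sequences. Whenever unlike things are counted together, a rise in one can cancel a fall in another.

Because nrfA ancestry cuts across taxonomy, a phylum total can combine several gene clades. Many other OTUs may land in unclassified Bacteria, probably because their votes split among unrelated hosts. Greedy clustering can also weaken treatment contrasts, probably by absorbing distinct sequences into abundant OTUs. You could therefore clear an amendment that really changes the community.

For this gene, the labels need to carry the clades, and the clustering needs to preserve more distinctions. Before interpreting a null result:

1. Recluster with OptiClust at 97%.
2. Assign each reference copy to a clade using a protein tree, leaving uncertain placements unassigned.
3. Prefix every rank, from `CladeX_Bacteria` to `CladeX_Genus`.
4. Classify at an initial cutoff of 50, adjusted using held-out references.
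5. Compare profiles by clade and deepest supported taxon.
6. Run PERMANOVA on the full OTU table for about ten rarefactions, and report whether they agree.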